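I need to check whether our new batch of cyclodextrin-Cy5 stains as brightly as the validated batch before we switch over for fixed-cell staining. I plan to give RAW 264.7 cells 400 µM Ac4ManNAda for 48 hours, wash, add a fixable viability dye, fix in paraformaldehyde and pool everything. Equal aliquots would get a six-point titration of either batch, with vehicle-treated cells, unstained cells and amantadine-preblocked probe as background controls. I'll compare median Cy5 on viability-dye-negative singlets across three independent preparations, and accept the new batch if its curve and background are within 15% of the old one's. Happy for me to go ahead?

At 400 µM, each millilitre of medium holds about 2 × 10^17 sugar molecules, or some 10^11 per cell at a million cells per millilitre. That dwarfs the number of surface sialic acids, so uptake and metabolism will limit how much adamantane is displayed. Could incorporation vary by more than 15% between cultures? Easily, but pooling before splitting gives both batches the same target density within each preparation.

Two days at that concentration might also stress the cells, and dead cells can take up far more dye than intact ones. Adding the viability stain before fixation lets you exclude them, while any milder effect on the survivors is shared by both batches.

Could excess probe conceal a weak batch? At one saturating concentration, a batch with less functional material could look normal. Across six concentrations, however, that shortfall should shift the curve, while dimmer labelling should lower its height. You are comparing the curves, so either would count against it.

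Cyclodextrin and adamantane exchange quickly compared with an antibody and its antigen, which makes washing and waiting relevant to brightness. But the validated batch relies on the same chemistry and is being run alongside on identical cells. Poorer retention by the new batch would be a real performance difference.

Is the signal large enough beside its background? Macrophage autofluorescence is comparatively low in the far red, and the unstained cells measure it. Fixation eliminates active uptake of probe. Free dye or sticky aggregates could still make a poor batch look bright, but they would also raise the vehicle and amantadine controls, and your acceptance rule includes background.

Finally, is 15% resolvable? A median from thousands of cells typically has a sampling error of a percent or two, leaving pipetting and staining as the main noise. Three paired preparations are a reasonable basis for a practical lot decision at that tolerance.

Yes, go ahead as written, and switch if the new batch meets your criteria.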